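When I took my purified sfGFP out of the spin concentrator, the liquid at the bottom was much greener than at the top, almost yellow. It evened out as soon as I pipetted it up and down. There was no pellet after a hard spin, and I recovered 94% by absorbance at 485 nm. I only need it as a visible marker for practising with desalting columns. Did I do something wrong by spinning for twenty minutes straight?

No, you did nothing wrong. Protein builds up near the membrane as buffer passes through, and that dense solution settles at the bottom, where concentrated sfGFP looks almost yellow. Easy remixing, no pellet and 94% recovery all say it's fine. With a more aggregation-prone protein, pause and mix every five minutes or so.

Go ahead with the desalting practice. Around 1 mg/mL is easy to follow by eye, and a blue light helps you spot the faint fractions.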